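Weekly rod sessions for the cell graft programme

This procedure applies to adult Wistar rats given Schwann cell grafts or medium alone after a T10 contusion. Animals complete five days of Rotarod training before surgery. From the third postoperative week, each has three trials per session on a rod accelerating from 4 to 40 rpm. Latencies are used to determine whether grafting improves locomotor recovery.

1. Agree beforehand that attempting means forepaw gripping with effort, which even paraplegic rats should manage. This is unvalidated, so confirm calls on video.
2. Log participation blind, before latency. Many trained rats may refuse, and scoring them zero dilutes graft effects and adds variance.
3. Give unsuccessful attempts 0 s, because omitting them exaggerates recovery.
4. After a welfare check and two retries, leave non-attempts blank, since ability went unmeasured.
5. Prespecify attempts-only means, refusal counts by group and week, and a reanalysis with refusals zeroed, because refusing may signal impairment.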